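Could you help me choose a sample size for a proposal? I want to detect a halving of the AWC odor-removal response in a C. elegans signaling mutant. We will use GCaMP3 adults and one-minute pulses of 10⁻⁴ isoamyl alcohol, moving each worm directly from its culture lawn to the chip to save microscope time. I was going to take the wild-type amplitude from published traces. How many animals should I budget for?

Change the handling before calculating anything. Freshly fed wild types will probably average about zero, leaving no response to halve. The usual amplitude depends on food deprivation, and extra animals cannot substitute for it.

Start by holding separate groups on food-free plates, aiming for 0, 15, 30, 60 and 120 minutes between lawn and stimulus, chip time included. Use at least ten worms each. Labs have had mixed results, so this doubles as your check of the effect.

Compute (F − F₀)/F₀ against a fixed baseline F₀, and inspect individual peaks and means. Include odorless buffer switches to measure noise and spontaneous activity. Select the shortest wait with reliable responses.

At that wait, let Δ be half the mean peak above the buffer control and σ the standard deviation between animals. For 80% power at a two-sided 5% level, budget roughly 16σ²/Δ² animals per group, and at least ten.

Match the wait across genotypes and include starved wild types every session. Budget for fed groups too, since the mutation might alter feeding-state control.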